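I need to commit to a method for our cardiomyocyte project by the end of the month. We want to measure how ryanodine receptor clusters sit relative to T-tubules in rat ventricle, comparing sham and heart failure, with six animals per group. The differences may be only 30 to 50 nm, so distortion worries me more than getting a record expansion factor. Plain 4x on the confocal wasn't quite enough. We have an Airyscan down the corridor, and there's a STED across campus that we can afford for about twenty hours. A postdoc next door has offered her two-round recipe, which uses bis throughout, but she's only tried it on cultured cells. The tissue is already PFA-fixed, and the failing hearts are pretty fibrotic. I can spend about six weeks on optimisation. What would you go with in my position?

I'd choose single-round 4x with Airyscan, giving roughly 35 to 45 nm lateral resolution. Average offsets can be measured more finely than that, and an untested second round risks distorting fibrotic hearts more than shams.

- Spend three weeks optimising on your most fibrotic heart, using 30 µm sections. Try overnight collagenase at 37 °C before homogenisation, and check that RyR2 and your tubule marker, such as caveolin-3, survive.
- Use the remainder to register pre- and post-expansion images in both groups, measuring local expansion and distortion. Correct chromatic offset with multicolour beads.
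- Save STED for confirming a blinded subset of expanded samples, using compatible dyes.

Process sham and failing samples together, and treat animals as your replicates. If clusters still merge, try single-round TREx at about 10x before the two-round recipe.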